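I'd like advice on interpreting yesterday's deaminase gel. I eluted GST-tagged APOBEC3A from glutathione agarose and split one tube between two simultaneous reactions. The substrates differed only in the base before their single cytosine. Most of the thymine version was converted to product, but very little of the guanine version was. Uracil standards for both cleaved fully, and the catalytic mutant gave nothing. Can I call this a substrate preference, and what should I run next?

Yes, read it as a preference. Elution becomes a suspect when a preparation shows no activity, as can happen with insect-cell GST-APOBEC3H haplotype I, and the remedy then is to assay freshly washed beads. Your eluate converted the thymine substrate in the same run, so it clearly contains working enzyme.

Carry on in solution. Run a time course on both substrates at equal concentrations, keeping your controls. Calculate product/(product + remaining substrate) at each point and compare the early slopes, because a nearly exhausted substrate makes an endpoint understate the preference.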